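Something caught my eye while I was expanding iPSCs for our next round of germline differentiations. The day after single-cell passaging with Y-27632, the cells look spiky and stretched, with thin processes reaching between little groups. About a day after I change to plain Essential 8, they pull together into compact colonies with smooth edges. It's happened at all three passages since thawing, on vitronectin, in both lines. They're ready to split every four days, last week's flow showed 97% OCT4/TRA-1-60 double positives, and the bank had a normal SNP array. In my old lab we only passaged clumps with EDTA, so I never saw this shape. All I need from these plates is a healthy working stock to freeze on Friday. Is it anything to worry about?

No, that's the normal response to Y-27632, and you can go ahead and freeze on Friday. ROCK inhibition relaxes the actomyosin tension that keeps colonies compact, so the cells spread and put out thin processes. Once it's removed, they pull together again, just as you're seeing. You didn't see it before because EDTA clumps keep their cell contacts and are usually plated without the inhibitor. The four-day cycle, 97% double positives and normal bank array all fit a healthy culture.

For the freeze, I'd do the following:

- Harvest at about 70 to 80% confluence, while they're still growing actively, and feed daily until then.
- Lift them as small clumps with 0.5 mM EDTA, which generally gives good recovery in Essential 8. Single cells are also fine if you want counted vials, at about a million each.
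- Use cold Essential 8 with 10% DMSO or your usual commercial freezing medium, allowing one or two vials per well of a six-well plate.
- Cool at about 1°C per minute in a container at −80°C, then transfer to liquid nitrogen. The next day is ideal, but Monday is fine.
- Thaw one vial per line next week to confirm recovery, and use that culture for the routine mycoplasma test on the new stock.

Give them 10 µM Y-27632 for the first 24 hours after thawing, and expect the same spiky look until it comes out.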